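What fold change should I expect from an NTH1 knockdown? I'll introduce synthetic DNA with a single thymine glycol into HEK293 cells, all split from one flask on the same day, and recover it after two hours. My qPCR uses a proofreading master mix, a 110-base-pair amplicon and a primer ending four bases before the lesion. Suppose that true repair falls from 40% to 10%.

Variation between passages is what people usually warn about, but your cells share a flask and a day.

The weak spot is that you distinguish two templates by how much one of them impedes an enzyme. When the impediment is slight, both give plenty of signal, and even a large change in their proportions barely registers.

Thymine glycol is a leaky block, and with proofreading enzymes the gap between damaged and undamaged DNA can be only about one cycle. If yours behaves that way, unrepaired DNA will read as 50% repaired, and your fourfold drop will appear as 70% versus 55%. You might decide that NTH1 hardly matters.

Change both enzyme and primer. Non-proofreading Taq with your present primer should give about four cycles. For five or six, move the primer onto the lesion, so that an A faces the glycol and just one more base follows. This outperforms ending before or opposite the damage, possibly because the last pair is distorted, though that is untested.

The ranking may vary with sequence, so compare ends at −1, 0, +1 and +2 on pure damaged and undamaged templates. Adopt +1 with Taq if it gives the largest gap while the undamaged control still amplifies efficiently.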